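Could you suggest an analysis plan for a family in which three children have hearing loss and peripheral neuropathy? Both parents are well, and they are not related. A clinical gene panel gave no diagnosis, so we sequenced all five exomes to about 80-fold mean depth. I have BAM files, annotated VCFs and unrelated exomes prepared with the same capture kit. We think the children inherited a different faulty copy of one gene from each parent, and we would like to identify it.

Let the children determine which genes enter your list, and use the parents afterward. The tempting query, one variant called only in the father plus one called only in the mother, fails whenever either call is missed. With an independent miss probability m per carrier, it discards 1 − (1 − m)², roughly 2m, of the true pairs detected in the children.

1. Find every gene where all three children share at least two rare heterozygous coding or splice-region variants. Include genes never linked to disease. Expect some artifacts and pairs lying on the same chromosome copy.

2. Record whether each variant was called in the father, the mother, both or neither.

3. Rank pairs with one allele from each parent highest, while retaining those with a "neither" allele. Such an allele suggests a missed parental call, a shared artifact or parental mosaicism. Repeated independent mutation is very unlikely.

4. Spend most of your effort viewing all five BAMs at those sites, even where a parent is confidently called homozygous reference. Errors cluster around homopolymers and other low-complexity sequence. Compare alternate read counts, depth, strand balance and nearby indels. A parent whose reads resemble the children's is probably a carrier, whereas low coverage leaves the question open. A matching signal in your unrelated exomes points to an artifact.

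5. Exclude a pair on inheritance only if the reads justify it, for example when a healthy parent clearly has both variants and penetrance is complete. One database homozygote beside a repeat is also insufficient grounds, as that call may be wrong.

6. Verify the remaining variants and their segregation by Sanger sequencing, and test possible splice effects in RNA.

Search separately for homozygous variants and deletions, and remember that this plan cannot recover alleles missed in the children. Evidence for it is thin, and it is unclear whether joint genotyping would prevent the problem. To check your own data, count well-supported shared variants lacking any parental call, inside and outside repeats.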